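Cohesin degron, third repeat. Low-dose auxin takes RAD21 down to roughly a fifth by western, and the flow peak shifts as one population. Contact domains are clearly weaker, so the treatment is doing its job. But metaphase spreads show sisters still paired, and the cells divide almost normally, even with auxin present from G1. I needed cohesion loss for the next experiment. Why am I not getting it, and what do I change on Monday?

Your remaining fifth of RAD21 is probably enough to hold sisters together, since cohesion tolerates much more cohesin loss than contact domains do. Weaker domains therefore do not show that you have removed enough. The uniform flow shift argues against escaping cells, so you need deeper depletion.

1. On Monday, go to full dose, 500 µM IAA or 1 µM 5-Ph-IAA for AID2, starting in G1 and continuing through mitosis.
2. Check RAD21 after two to four hours against a dilution series, aiming below 5%, using a RAD21 antibody to catch untagged protein.
3. Spread the first mitosis after a short colcemid treatment, alongside untreated and low-dose controls, expecting separated sisters and mitotic arrest. The threshold in your line is uncertain, so plot separation against residual RAD21 at each dose.

If depletion plateaus, try fresh auxin and check TIR1 expression. Your fallback is sororin siRNA, or SGO1 siRNA if mitotic cohesion loss is enough.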